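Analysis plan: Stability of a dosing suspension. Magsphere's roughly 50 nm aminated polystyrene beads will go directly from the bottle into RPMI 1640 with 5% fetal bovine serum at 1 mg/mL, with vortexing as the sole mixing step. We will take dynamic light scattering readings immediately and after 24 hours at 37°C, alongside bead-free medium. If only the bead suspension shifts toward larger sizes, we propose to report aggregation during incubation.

Dismissing such a shift as a sonication artifact would discard a real change in the exposure. Cup-horn sonication does immediately aggregate these beads in this medium, but our preparation involves no ultrasound. Vortexed, they start mostly single and then form aggregates, chiefly under 100 nm, over a day at 37°C. The straightforward reading therefore holds. We will compare the initial and final size distributions as planned and report the growth as aggregation during incubation.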